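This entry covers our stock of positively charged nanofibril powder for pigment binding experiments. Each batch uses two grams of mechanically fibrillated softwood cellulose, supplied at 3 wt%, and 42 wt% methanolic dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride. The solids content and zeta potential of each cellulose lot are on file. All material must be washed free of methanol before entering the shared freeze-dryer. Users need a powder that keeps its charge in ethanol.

1. Under the hood, mix 66 g of suspension with 266 mL of methanol for 30 minutes to disperse the fibrils.
2. Separately, hydrolyze 166 mL of silane solution in 666 mL of water for two hours, **adjusted to pH 8** with dilute sodium hydroxide. Do not substitute the traditional pH 4, because our early wash can then strip nearly everything.
3. Combine, restore pH 8, and stir for 24 hours at ambient temperature. This probably lets the silane condense enough to withstand washing.
4. Spin down and wash well with water to remove methanol and loose reagent, then freeze-dry.
5. Heat for one to three hours at 110–150 °C to advance condensation. Start low, since no best setting is known.
6. Wash a sample in ethanol to test durability. Accept the batch if its zeta potential is positive while untreated fibrils remain negative. Test every new cellulose source, because the evidence covers only one type.
7. Image redispersed powder by electron microscopy, because these conditions also yield particles of roughly 10 µm, presumably self-condensed silane.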